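A heat-stability assay is meant to tell you whether a mutation weakens a protein. In dilute buffer, though, a faulty protein can look perfectly normal. Pack the solution with polymer to imitate a cell, and the weakness can appear, probably because crowding alters folding and clumping.

Or take an assay for fusion between immune cells and lymph-vessel cells. Feed them serum and you see hardly any. Remove it and the signal climbs, possibly through stress. Both times, "nothing happens" was true only of the cosy condition.

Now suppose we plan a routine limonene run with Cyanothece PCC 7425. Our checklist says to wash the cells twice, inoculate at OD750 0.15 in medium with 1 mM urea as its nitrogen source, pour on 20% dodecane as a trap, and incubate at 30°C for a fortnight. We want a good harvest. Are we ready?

We're counting on an additive doing nothing, and that can change with the surroundings. Nitrate medium is our dilute buffer, our serum: there, dodecane barely touches growth. On urea, the sensitivity shows, by a mechanism nobody knows. We'd harvest less and probably blame the strain.

So change the checklist. Overlaying a thin urea culture costs more limonene than it captures early. Give the cells about 72 hours, then add the dodecane and leave it on, feeding another 1 mM urea about every four days so that nitrogen doesn't run out. And each time you switch media, test immediate, delayed and no overlay in triplicate, watching growth and choosing by total product per culture volume.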